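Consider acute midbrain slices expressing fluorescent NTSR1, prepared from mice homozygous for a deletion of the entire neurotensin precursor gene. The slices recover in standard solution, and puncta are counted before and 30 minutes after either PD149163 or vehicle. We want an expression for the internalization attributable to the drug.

Let S be the surface pool before cutting, and let B be the existing puncta count. Suppose released peptide internalizes a fraction f of that pool. With k puncta formed per unit of receptor, the starting count is P₀ = B + kfS.

If agonist then internalizes a fraction a of the remainder, this simplified model gives ΔP = ka(1 − f)S.

In ordinary tissue, f is probably above zero, although its size is unknown, so the response shrinks. That is the reason for recovering slices in 1 μM SR48692 and removing the antagonist just before imaging.

These mice, however, lack the precursor of both neurotensin and neuromedin N. Cutting cannot release either, so f is effectively zero and ΔP = kaS. Standard recovery is appropriate.

Calculate ΔP = P₃₀ − P₀ for every slice, which removes B. Then account for drift and ligand-independent trafficking by subtracting the control change:

Drug effect = mean ΔP with agonist − mean ΔP with vehicle.

Compute this within each mouse, and summarize across animals.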